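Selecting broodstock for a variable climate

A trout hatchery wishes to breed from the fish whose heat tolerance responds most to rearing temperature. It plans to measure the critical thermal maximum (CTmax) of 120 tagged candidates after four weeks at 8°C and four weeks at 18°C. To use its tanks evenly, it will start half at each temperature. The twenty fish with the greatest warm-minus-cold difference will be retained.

Each score comes from two trials, and for half the candidates the cold trial follows warm rearing and a severe heat challenge. In killifish, that history leaves cold CTmax about 1°C higher a month later, while warm CTmax shows no evident dependence on order. Should trout respond similarly, warm starters would lose points and selection would favour a tank assignment. Equal numbers in each order offer no protection.

Before scoring candidates, put about 15 spare trout through 18°C, a CTmax trial and four weeks at 8°C. Hold 15 matched trout at 8°C throughout. Test both groups on the same days and calculate a confidence interval for their difference.

The alternative most worth attempting for a ranking is a common sequence: about eight weeks cold, a test, four weeks warm and a second test. Fish held at constant temperatures should accompany it, as time and repeated testing could still affect the scores.

The hatchery should retain its original plan if the interval excludes a gap that would reshuffle the top twenty, and otherwise start all 120 cold.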